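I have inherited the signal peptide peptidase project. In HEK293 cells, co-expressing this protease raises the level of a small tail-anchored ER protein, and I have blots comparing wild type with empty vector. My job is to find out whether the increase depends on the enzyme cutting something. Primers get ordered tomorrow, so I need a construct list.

Most people would first mutate each catalytic aspartate. But those residues can also bind and protect an uncleaved partner, so both mutants could lose the increase even if cutting is irrelevant. I'll add a PAL-motif mutant, which keeps both aspartates, and confirm normal expression, normal localization and no cleavage of a known substrate. Then I'll compare target levels and co-immunoprecipitation across all constructs. If the PAL mutant still raises my protein, proteolysis isn't required. If every inactive mutant loses the increase but still binds, I'll favor proteolysis. If all lose binding too, I can't decide.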